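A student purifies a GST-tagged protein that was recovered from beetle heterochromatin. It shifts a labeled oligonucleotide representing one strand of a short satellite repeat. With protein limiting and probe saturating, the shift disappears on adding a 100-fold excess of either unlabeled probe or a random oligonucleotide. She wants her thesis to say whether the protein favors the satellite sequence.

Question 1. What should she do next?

Answer. She should measure affinities directly for each satellite strand, their duplex, and scrambled controls of matching length and composition. She should also vary repeat number at fixed total length until binding levels off, because a lone copy may bind poorly.

For surface plasmon resonance, she can capture the biotinylated DNAs at equal, low density, about 60 response units each. She then injects a blank and 50, 100, 200, 400 and 800 nM protein, allowing three minutes for association and ten for dissociation, and adjusts the range to bracket each dissociation constant (Kd). GST alone should not bind, and a binding-site mutant, if she has one, should bind less.

Question 2. Why does her gel not already show that binding is nonspecific?

Answer. Plentiful DNA competes even when it binds weakly. The surviving fraction of the shift is roughly 1/(1 + x/r), with x the fold excess and r the competitor's Kd over the probe's. Random DNA that binds ten times more weakly would leave 1/11 of her band, which is easily overlooked. Moreover, she never offered the opposite strand, which could be a far better target. No dose of random competitor would reveal that.

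Question 3. How should she analyze and report the measurements?

Answer. She should fit equilibrium response R against protein concentration P using R = Rmax × P/(Kd + P), where Rmax is the saturating response. Preference is a ratio of apparent Kd values, since repeats contain several sites. Binding too weak to fit gets only a lower bound on Kd. Similar values throughout would support nonspecific binding among these DNAs. If sensor and gel conflict, she should rerun the gel with the tightest binder, subsaturating protein and graded competitor. Meanwhile, she can write that the protein binds DNA, including unrelated DNA in excess, and that its preference is undetermined.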